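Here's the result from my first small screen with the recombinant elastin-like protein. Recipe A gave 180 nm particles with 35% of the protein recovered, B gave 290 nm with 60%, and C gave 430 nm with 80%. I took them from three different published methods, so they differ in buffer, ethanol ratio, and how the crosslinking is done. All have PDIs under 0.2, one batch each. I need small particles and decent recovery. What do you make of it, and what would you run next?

I'd build on A, since recovery is usually easier to improve than size. All three look like usable starting points, but with one batch each and several differences between recipes, you can't yet say what controls size or that small particles must mean low recovery.

First find A's missing 65%. If you collect by centrifugation, my best bet is that small particles are staying in the supernatant, which would also explain why recovery rises with size. Spin that supernatant harder, say 30,000 g for 30 minutes if your rotor and tubes allow, and assay the pellet and liquid. A substantial second pellet means you need a longer spin or ultrafiltration. Protein still soluble in the first supernatant points to incomplete desolvation, while losses in the washes suggest weak crosslinking. Use matched blanks, and dialyse out ethanol and crosslinker if they interfere with your assay.

Also check when each recipe adds its crosslinker. If present during desolvation, it can enlarge particles as the dose rises, probably by making passing contacts permanent, while cores left unfixed until after collection may partly redissolve. That may not hold for your protein, so if the recipes differ here, run A with the same dose added during desolvation or after redispersing in buffer, and compare size and recovery.

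If collection isn't the problem, keep A's buffer and crosslinking chemistry and run a small grid of three ethanol ratios (the current one, plus one and two extra volumes) at your current protein concentration and half of it. More ethanol may bring more protein out, and lower concentration usually gives smaller particles. Make each in duplicate, with a repeat of B as a benchmark. If the washes are the problem, try doubling the crosslinking time instead, then the dose, keeping any added before the particles have formed as low as you can.

Hold temperature and salt constant throughout, because elastin-like proteins can coacervate with modest changes in either. Start with a clear solution below its transition temperature, and size everything in the same buffer at the same temperature. Check that the particles survive dilution and an hour in the cold, which should dissolve uncrosslinked coacervates.

Set a target beforehand, perhaps under 220 nm with at least 60% recovery, and confirm the winner with three independent batches. If A won't get there, switch to B and halve its protein concentration.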